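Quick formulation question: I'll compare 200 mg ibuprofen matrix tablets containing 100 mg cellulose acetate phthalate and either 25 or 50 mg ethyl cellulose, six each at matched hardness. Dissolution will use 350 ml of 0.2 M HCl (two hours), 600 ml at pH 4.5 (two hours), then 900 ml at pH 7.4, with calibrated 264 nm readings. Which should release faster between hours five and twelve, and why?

Cellulose acetate phthalate stays intact in acid and at pH 4.5, then dissolves above about pH 6, opening pores in the matrix. Ethyl cellulose remains insoluble throughout, so more of it means slower water entry, less erosion and a more tortuous path for the drug.

Ibuprofen's poor solubility in acid will help keep release low for the first four hours, but could saturation also flatten the later comparison? By hour five the tablets are at pH 7.4, where ibuprofen is almost fully ionised and dissolves to roughly several milligrams per millilitre. The whole dose in 900 ml gives only 0.22 mg/ml, comfortably below that. Both formulations should also enter this stage with most of their drug remaining, so the matrix will govern the difference.

The 25 mg ethyl cellulose tablets should release faster, because less insoluble polymer remains to impede diffusion and erosion as the enteric polymer dissolves. Their cumulative curve should stay ahead through hours five to twelve, flattening sooner if they approach complete release.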